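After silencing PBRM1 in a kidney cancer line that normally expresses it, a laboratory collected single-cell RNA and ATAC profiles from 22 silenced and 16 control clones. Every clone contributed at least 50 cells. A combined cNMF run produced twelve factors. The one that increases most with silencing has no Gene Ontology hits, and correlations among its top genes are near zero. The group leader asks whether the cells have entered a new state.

Compare the factor with factors fitted to shuffled data before answering. Permute each gene independently across cells, using 1,500 variable genes plus its top 50, and refit at rank twelve for each of 30 shuffles.

**1. What is compared?**

For real and null factors, measure how well the highest-usage cells correlate with each other over the top 20 genes. Also calculate the Spearman correlation between clone median usage and observed dispersion, meaning median distance from the clone centroid in 30 principal components. For each measure, P = (1 + null values at least as extreme)/(1 + null factors).

**2. Why does high usage not establish a state?**

NMF may combine genes that are derepressed in different cells. Unusually low similarity with unusually strong tracking of dispersion suggests heterogeneous cells, which dismissing the factor would also miss.

**3. What would make that conclusion credible?**

Usage should track ATAC peak entropy, and the associations should persist at matched depth and among silenced clones. Another line may reproduce this behavior with other genes. Existing evidence concerns a different regulator, so conflicting checks should leave the factor unresolved.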